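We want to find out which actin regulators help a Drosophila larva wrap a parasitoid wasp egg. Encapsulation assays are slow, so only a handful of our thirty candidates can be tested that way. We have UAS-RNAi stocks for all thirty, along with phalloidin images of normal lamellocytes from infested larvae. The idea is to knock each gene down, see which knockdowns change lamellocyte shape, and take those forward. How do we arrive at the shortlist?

Work backward from the image. A cell changes shape only once enough protein is gone. RNAi removes message, so existing protein must decay or be diluted, and lamellocytes form within about two days. The obvious drivers, atilla-Gal4 and msnF9-Gal4, start only during differentiation. An important gene could therefore look dispensable and miss your shortlist.

It follows that the driver should start early and stay strong. Tep4-Gal4 (Bloomington 76750) does both. Although known as a progenitor driver, it is also active in lamellocytes, more strongly than atilla-Gal4, and it depletes protein there while sparing plasmatocytes.

A positive control must also be something this cell needs. Losing WAVE or Arp2/3 leaves lamellocytes looking normal, whereas losing Frl, Rac2 or Cdc42 makes them stellate. This reasoning gives the procedure.

1. Cross Tep4-Gal4, ideally with UAS-Lifeact-GFP, to at least two RNAi lines per gene at 25°C. Include luciferase RNAi as the negative control and frl, Rac2 or Cdc42 RNAi as the positive.
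2. Bleed infested third instars, excluding prepupae, whose lamellocytes are larger and more elongated.
3. Spread the cells for one hour on glass coated with 0.5 mg/ml concanavalin A. Fix them and stain with phalloidin and anti-Atilla.
4. Measure area and circularity, 4π × area / perimeter². Count dorsal ruffles separately, since they can change without altering the outline.
5. Before discarding a candidate, stain for its protein if an antibody exists. Signal should largely vanish from lamellocytes and persist in neighboring plasmatocytes. Atilla and GFP should be unchanged.
6. If lamellocyte numbers fall, retest with a later driver, because progenitors may need the gene.

Shortlist genes whose independent lines agree, and let the encapsulation assay decide whether immunity suffers. Step 5 matters because depletion with this driver is established only for Frl and WAVE, and the benefit of starting early has not been tested separately.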